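Inducible screens in mycobacteria are meant to identify genes that stop growth. However, the inducer may release its repressor only partly. Some inhibitors still reach an effective level, while another makes too little protein and passes as harmless.

Similarly, blots reveal phosphorylation of the yeast kinase Chk1 as a slower band. Wild type can shift clearly while a weakly phosphorylated mutant appears unmodified. In both assays, strong positives lend false authority to a negative.

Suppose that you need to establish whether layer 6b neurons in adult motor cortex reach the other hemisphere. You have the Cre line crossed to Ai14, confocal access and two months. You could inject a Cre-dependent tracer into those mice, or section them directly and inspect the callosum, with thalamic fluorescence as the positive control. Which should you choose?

The second option uses a conspicuous signal to certify the absence of a faint one, which may lie below detection. The thalamic tract corresponds to the potent inhibitor or wild-type band, and crossing axons to the overlooked cases. Ai14 can show the first and entirely miss the second, probably because it labels sparse fibers too weakly. It also marks both hemispheres, obscuring where branches originate. Choose the tracer.

1. Inject AAV2-CAG-Flex-ArchT-GFP unilaterally, starting at 200 nL and including large injections.
2. Allow three to four weeks.
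3. Confirm that green cell bodies are also red and confined to the intended layer and side.
4. Search serial sections of both the callosum and the opposite cortex, beginning at the mirror site.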